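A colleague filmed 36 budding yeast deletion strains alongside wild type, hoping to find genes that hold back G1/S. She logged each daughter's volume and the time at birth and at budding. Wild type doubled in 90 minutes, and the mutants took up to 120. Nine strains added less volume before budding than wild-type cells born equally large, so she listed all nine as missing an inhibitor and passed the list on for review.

The list needs rescoring in minutes. Daughters of a given birth size spend nearly the same time in G1 across doubling times of 86–124 minutes, so her slowest strains would lose about a quarter of their log volume gain with perfectly normal timing. She should bin daughters by birth volume, subtract wild-type from mutant median G1 duration in each shared bin, and average the differences. Only shortening beyond the scatter of wild-type replicates suggests a missing inhibitor. All 36 strains need this, since slow growth may also have concealed real delays.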